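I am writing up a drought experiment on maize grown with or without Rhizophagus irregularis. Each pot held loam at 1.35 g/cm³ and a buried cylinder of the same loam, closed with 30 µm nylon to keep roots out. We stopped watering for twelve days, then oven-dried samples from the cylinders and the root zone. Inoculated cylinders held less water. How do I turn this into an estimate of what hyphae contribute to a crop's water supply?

You first need to know how dry those cylinders would have become without the nylon. In drying loam, mesh can behave like a partial air gap despite careful packing. Controls then retain water that would otherwise have flowed toward roots, and a simple subtraction credits the fungus for overcoming your apparatus.

1. Pack replicate fungus-free cores, 5 cm tall, at 1.35 g/cm³. Lay your nylon horizontally at mid-height in half of them.
2. Saturate them and fit tensiometers 1.25 cm above and below mid-height. Allow evaporation from the top, log potentials, and weigh twice daily.
3. Compare the cores at the moisture levels your maize experienced, flagging extrapolation past the sensors' range. A greater potential difference with nylon at similar flux reveals a barrier. Calculate conductivity as K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head in cm, and Δz is 2.5 cm. Retention curves alone can miss the effect.
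4. Pair each cylinder's water content with its own root-zone value, since inoculated pots may be drier throughout.
5. Convert the root-zone value to potential with the loam's retention curve. Find where the upper tensiometers reached that potential, take the corresponding lower readings with and without nylon, and convert both to water contents.
6. Compare both treatments with these predictions, allowing for replicate uncertainty and differences in distance and drying rate.

The last step decides your claim. Confirm that controls fit the nylon prediction. If inoculated cylinders fit the other, bridging is explanation enough. Only further drying suggests an added benefit.

Mesh can also conceal gains from changed soil structure. Measure retention and conductivity in intact cores from both treatments with the nylon removed, comparing at equal water content and at equal potential, because the answers can differ.

The evidence is narrow and bridging is inferred. If nylon makes no difference across your drying range, no correction is needed.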